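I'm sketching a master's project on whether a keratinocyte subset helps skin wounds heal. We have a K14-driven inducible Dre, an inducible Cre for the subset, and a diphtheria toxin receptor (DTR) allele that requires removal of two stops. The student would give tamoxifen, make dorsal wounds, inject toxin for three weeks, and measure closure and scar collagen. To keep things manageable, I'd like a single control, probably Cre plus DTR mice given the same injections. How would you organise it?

I would spend that one control on K14-Dre plus DTR littermates, wounded and given both tamoxifen and toxin. In CCl4-injured liver, the hepatocyte-wide Alb-DreERT2 driver with a double-stop DTR allele gives very mild extra fibrosis after four weeks of such dosing, even without the subset driver. Controls lacking the broad driver don't show it. Whether your wounds will do anything similar is an open question, but if they do, your student could mistake that damage for the consequence of losing the subset.

Begin with a few Dre plus DTR mice on the full wounding and tamoxifen schedule, half receiving toxin and half vehicle. Add toxin-treated, wounded mice without Dre. Have the student score closure and Sirius red blind, treating wound bed, margin and distant skin separately.

Should the carriers show damage near the expected effect size, and more with toxin, try lowering the dose and recheck both scarring and subset removal. Set up the crosses for Dre plus DTR littermates this term, as they seem your best prospect of a matched baseline.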